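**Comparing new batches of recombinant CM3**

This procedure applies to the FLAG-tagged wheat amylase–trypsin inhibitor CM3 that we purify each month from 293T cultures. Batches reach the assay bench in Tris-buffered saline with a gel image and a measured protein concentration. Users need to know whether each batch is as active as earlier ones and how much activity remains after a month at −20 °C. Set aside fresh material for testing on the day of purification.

1. **Use α-glucosidase as the target enzyme.** This choice matters more than any other. CM3 from human cells can lack both α-amylase and trypsin inhibition, so those assays could fail every batch. Pichia-made CM3, CM1 and 0.19 share this problem. α-Glucosidase is the best-supported target for our subunit and host, but it has had little confirmation, which makes step 7 essential.

2. **Exchange samples into assay buffer.** Use 100 mM phosphate, pH 6.8. Tris inhibits glucosidases, and imidazole, glycerol and sugar stabilisers can also distort rates.

3. **Dilute yeast α-glucosidase to about 0.1 U/mL in that buffer.** Adjust the amount until absorbance rises linearly, because curved traces give unreliable slopes.

4. **Mix 50 µL of enzyme with 50 µL of each CM3 dilution.** Leave the plate at 37 °C for 10–15 minutes to allow binding.

5. **Add 50 µL of 1 mM p-nitrophenyl-α-D-glucopyranoside and read at 405 nm for 20 minutes.** Keep the final substrate concentration near or below Km, since an excess can conceal competitive inhibition.

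6. **Subtract the slopes of wells without enzyme.** This removes background colour formation. Then calculate I = 1 − (rate with CM3 / rate with matched buffer).

7. **Validate the assay before freezing the batch.** Dose-dependent inhibition by fresh CM3 supplies the baseline and working range. Inhibition by acarbose shows that the assay responds, and an inactive mock purification argues against contaminants.

8. **Compare potency through IC50 values.** A weaker batch needs more protein for the same effect. After storage, record 100 × IC50(fresh) / IC50(stored). Where 50% inhibition is out of reach, record 100 × I(stored) / I(fresh) at a single dose in the roughly proportional region.

9. **Investigate before rejecting a fresh batch.** Try α-glucosidase from another source, because sensitivity may differ. Assess folding by circular dichroism, since a negative amylase or trypsin test does not prove misfolding.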